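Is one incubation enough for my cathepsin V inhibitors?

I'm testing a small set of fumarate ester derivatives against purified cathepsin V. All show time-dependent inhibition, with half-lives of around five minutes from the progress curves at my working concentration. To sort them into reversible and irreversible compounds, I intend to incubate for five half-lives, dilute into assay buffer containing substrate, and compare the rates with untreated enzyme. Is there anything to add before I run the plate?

That plate could label a slow irreversible inhibitor as reversible. Your half-life describes the loss of activity, which includes enzyme held in complexes that can still dissociate. With mild Michael acceptors, the permanent step can take hours, and even close analogues can differ widely. What you need most is to see whether recovery shrinks with longer contact.

1. Set up 1-hour and 12-hour incubations with inhibitor in excess, such as 500 nM against 100 nM enzyme.
2. Give each duration its own vehicle control, plus reversible and irreversible standards. Freshly thawed enzyme is the wrong comparison, because you would credit your compound with the activity lost through ageing.
3. Make a 100-fold dilution into substrate at about 5 × Km, and follow product, P, over time, t.
4. Where a trace curves, fit P = vₛt + (vᵢ − vₛ)(1 − exp(−kt))/k. This gives the initial rate vᵢ, the final rate vₛ and the recovery rate constant k.
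5. Calculate R = vₛ/v(control) against the age-matched vehicle.

Now sort the compounds. Those with almost no recovery at either time are irreversible on that timescale. Those whose R heads towards zero are provisionally slow inactivators. Those with substantial, unchanged R are reversible over the interval you covered. Any that recover at 1 hour but lack a long incubation stay unclassified. For values still falling, collect more times and use the slope of ln R against incubation time to estimate the wait, assuming first-order loss.

Don't treat a tiny R as proof, since some reversible compounds let go very slowly. Upward curvature is one warning. Also remove unbound inhibitor and try native mass spectrometry, where an irreversible adduct should persist at high collision energy. Kinetics alone only implies the slow bonding step, and incomplete binding could explain some early recovery.

The evidence for choosing exactly 12 hours is thin. Check enzyme and compound stability, test other enzymes separately, and always give the incubation time with your classification.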